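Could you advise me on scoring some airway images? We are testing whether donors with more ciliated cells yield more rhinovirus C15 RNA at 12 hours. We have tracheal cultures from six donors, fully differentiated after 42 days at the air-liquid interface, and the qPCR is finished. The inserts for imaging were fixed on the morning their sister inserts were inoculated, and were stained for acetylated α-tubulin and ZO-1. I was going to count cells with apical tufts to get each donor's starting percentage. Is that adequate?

Yes, count the tufts. They become unreliable after rhinovirus C infection, when ciliated cells can lose apical tubulin but retain FOXJ1, which is then the better guide to identity. Your imaging inserts were mature and never inoculated, so that cause is absent.

Code the images and choose fields at preset positions on each membrane. Make sure the stacks cover the entire apical surface. Outline cells using ZO-1, apply one tubulin threshold throughout, and call a cell ciliated when a clear tuft arises within its outline. Divide tufted cells by all scorable surface cells, then average the inserts for each donor. Plot that percentage against viral RNA from the sister inserts, with one point per donor. Six points will show only a fairly strong relationship.

Should you later image the infected inserts, add FOXJ1 and record cilia separately. Labs have had mixed results on tuft loss, so check whether untufted FOXJ1-positive cells are more common among your infected cells than in mocks. Your baseline count can proceed as planned.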